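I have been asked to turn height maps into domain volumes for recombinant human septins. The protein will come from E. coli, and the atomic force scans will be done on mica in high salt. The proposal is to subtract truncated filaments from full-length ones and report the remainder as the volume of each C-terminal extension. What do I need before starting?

My subtraction will return the extension plus its cargo, if it has any. Better tip correction won't separate those. I know of a yeast septin complex whose dots vanish with certain extensions yet look and behave like bacterial lipid. I can't assume that for human septins, but it earns a test.

If I see lumps, I'll extract equal amounts of lumpy and bare protein with chloroform and methanol. My thin-layer chromatography plate needs a buffer blank plus phospholipid and detergent standards. Above all, a blank result must mean something, so I'll also extract a spiked sample. Lump volume times lump number, at roughly 1 g/mL, sets the most lipid I may add. I'll go lower because the tip inflates widths.

Lipid or detergent would show carry-over. I'd then gamble on washing immobilized protein with CHAPS, dialyse, check the complex survived, and rescan with and without lipid, looking for loss and recovery. Seeing only the spike would favour protein.

I'll request the aliquots now and head my column "volume lost on deletion".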